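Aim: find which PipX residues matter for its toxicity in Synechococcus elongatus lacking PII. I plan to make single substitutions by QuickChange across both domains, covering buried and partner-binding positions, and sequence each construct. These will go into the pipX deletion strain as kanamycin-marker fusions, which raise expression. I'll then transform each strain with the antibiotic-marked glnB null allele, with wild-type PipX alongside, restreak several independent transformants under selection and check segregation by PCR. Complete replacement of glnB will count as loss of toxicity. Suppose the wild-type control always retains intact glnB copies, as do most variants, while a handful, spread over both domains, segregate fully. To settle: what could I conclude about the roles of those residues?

I could conclude that those substitutions relieve PipX toxicity enough for cells to lose glnB, but not yet that the residues take part in the toxic function.

Full segregation is also what I would get from a strain with little or no PipX, since removing pipX allows glnB to be inactivated. Could some variants simply be present at lower levels? That is quite likely. PipX is a small protein, I am deliberately changing buried positions, and such changes often impair folding and speed degradation. Hits scattered over both domains fit destabilization as well as they fit a functional surface. The marker fusion raises expression but cannot guarantee that an unstable protein accumulates. Sequencing, independent transformants and segregation PCR establish the genotype without measuring the protein.

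I need anti-PipX immunoblots of every variant alongside wild type in the same fusion, with a loading control, a dilution series and the deletion strain as a negative control. The comparison should use the parental strains, because wild type never segregates. I should also check the segregated mutants, as a variant could be stable only while bound to PII.

Variants with much less protein would be uninformative about a direct role. Those that remain at wild-type levels and still allow segregation would identify residues needed for toxic activity, especially if they lie on the surface. Those are the ones to test for altered binding to NtcA and other partners.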